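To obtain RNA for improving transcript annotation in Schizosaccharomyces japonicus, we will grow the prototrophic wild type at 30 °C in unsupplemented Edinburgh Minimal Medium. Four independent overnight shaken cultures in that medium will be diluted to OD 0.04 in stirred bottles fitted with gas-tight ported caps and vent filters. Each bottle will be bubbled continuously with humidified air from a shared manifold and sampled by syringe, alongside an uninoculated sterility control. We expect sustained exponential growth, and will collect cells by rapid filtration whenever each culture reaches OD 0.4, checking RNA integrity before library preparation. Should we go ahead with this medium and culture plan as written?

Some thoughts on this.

The first thing to settle is whether this species can grow on what you are giving it, since EMM was designed for S. pombe. S. japonicus is unusual in having very little coenzyme Q and essentially no respiration, and respiratory defects can make S. pombe struggle on minimal medium. But fermentation is the normal way of life for S. japonicus, and the prototroph does grow in EMM. Your overnight cultures also use that medium, so a nutritional problem would show before you inoculated the bottles.

What changes on moving into the bottles is mainly the gas supply. Gas-tight caps could suggest oxygen depletion, which might alter nutritional needs, but continuous air and open vent filters keep conditions close to those of a shaken flask. Bubbling can also strip carbon dioxide, which dilute cultures need as bicarbonate for biosynthesis. Ordinary air supplies some, however, and the cells produce more by fermentation, so I would expect a short lag at worst. Humidification limits evaporation, and harvesting each bottle by density accommodates uneven flow from the manifold.

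Then there is whether OD 0.4 gives you the cells you want. This yeast can form hyphae, which would distort optical density, but the usual triggers include nutrient stress and DNA damage, and neither is likely in fresh, glucose-rich liquid at 30 °C. A tenfold increase allows a little over three doublings while leaving nutrients plentiful. Rapid filtration limits handling responses, and modest expression shifts matter little when the aim is to define transcript structures.

I am reasonably confident that you will get sustained exponential growth and suitable RNA. Yes, go ahead with the medium and culture plan as written.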